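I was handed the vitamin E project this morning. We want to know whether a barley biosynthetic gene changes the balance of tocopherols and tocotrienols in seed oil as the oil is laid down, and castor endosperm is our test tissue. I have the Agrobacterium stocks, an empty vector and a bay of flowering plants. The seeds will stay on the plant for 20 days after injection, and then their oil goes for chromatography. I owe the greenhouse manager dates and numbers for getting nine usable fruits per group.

I should inject the endosperm around 40 days after pollination and reserve about 45 fruits per group. That age catches oil production at its height.

My instinct was to get the gene working before any oil appears. But seeds injected at 20–30 days almost all abort over the following 20 days, which would leave me nothing to extract. By day 50 they are tougher, but most of the oil is already there.

I'll keep the bacteria at an optical density of 0.2 and give each seed a second hole so that pressure can escape. Neither setting is a proven optimum, and I must still write off 50–60% of the fruits. With survival at 0.4 and a guess that half the survivors express, my request comes to 9 ÷ (0.4 × 0.5) = 45. Controls get injected at the same age.

The basis for this timing is narrow, and it concerns oil synthesis, so vitamin E may follow a different schedule. I'll try spare fruits at 35, 40 and 45 days, wait the full 20 days, and take the earliest age that leaves enough expressing seeds.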